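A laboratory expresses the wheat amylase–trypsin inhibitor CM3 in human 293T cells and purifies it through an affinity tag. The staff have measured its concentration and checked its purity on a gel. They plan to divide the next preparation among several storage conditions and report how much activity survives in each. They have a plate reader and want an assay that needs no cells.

**Question 1. Which enzyme should they test the protein against, and why?**

They should start with α-glucosidase, the best-supported target for CM3 made in human cells. Despite its name, this protein can fail to inhibit both α-amylase and trypsin even when fresh, which leaves no baseline for measuring loss. The same applies to the wheat inhibitors 0.19, CM1 and CM3 made in Pichia. The cause is unsettled. Native CM3 belongs to a mixed tetramer, so missing partners may matter, as may tags, glycosylation or folding.

**Question 2. How do they measure the activity remaining?**

They prepare yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8, adjusting it to give linear rates. They preincubate 50 µL with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C. They then add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside, keeping substrate near or below its Km, and follow absorbance at 405 nm for 20 minutes.

After subtracting no-enzyme slopes, they calculate inhibition as I = 1 − (rate with CM3 / rate with matched buffer). Percent activity remaining is 100 × IC50(fresh) / IC50(stored). If inhibition never reaches 50%, they use 100 × I(stored) / I(fresh) at one dose in the roughly proportional range.

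**Question 3. What must they establish before storing anything?**

The evidence for this target is thin, so they need a pilot to validate the conditions and set the doses. Fresh CM3 should inhibit dose-dependently, acarbose should inhibit, and a mock purification should not. Tris, imidazole, glycerol and sugar lyoprotectants must be removed or matched because they can interfere. If fresh CM3 does nothing, they should try another α-glucosidase source and examine folding separately, for example by circular dichroism, before calling it damaged.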